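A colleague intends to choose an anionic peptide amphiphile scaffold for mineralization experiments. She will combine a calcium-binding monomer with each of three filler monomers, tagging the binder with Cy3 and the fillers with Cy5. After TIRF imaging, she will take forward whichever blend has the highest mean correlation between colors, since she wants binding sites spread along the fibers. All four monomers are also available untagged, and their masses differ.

**Review:** The choice should not rest on this single tagging scheme. In cationic C16 amphiphile fibers, moving each dye to the other monomer alters the correlation's mean and distribution, even with sparse labels remote from the β-sheet segment. Anionic fibers may or may not behave alike, so a constant scheme cannot be taken as a fair comparison.

Any selection from images first requires Cy5-binder and Cy3-filler blends alongside the originals, with several independent preparations of each. If preparation means differ clearly more across schemes than within them, tagging matters.

I recommend selecting with the untagged material. She should combine monomers before assembly and measure the finished fibers by circular dichroism near 220 nm, varying composition at constant total concentration. Clear departures from the composition-weighted pure signals point toward mixing. She should then dilute concentrated equimolar and pure fibers into D2O, confirm that they remain fibers, and follow each monomer's fully deuterated fraction by mass spectrometry for minutes to days, looking for binder and filler kinetics to converge.

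The scaffold should be picked from that qualitative order, with TIRF retained to reveal large blocks or sorting.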